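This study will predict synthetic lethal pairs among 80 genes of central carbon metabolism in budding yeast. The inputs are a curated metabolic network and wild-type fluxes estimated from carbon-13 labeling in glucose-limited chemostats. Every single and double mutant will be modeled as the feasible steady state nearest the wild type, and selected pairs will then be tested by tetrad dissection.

Nearness will be measured in metabolite turnover. Summed flux differences, whether absolute or squared, will be avoided because arbitrary scaling of reaction coefficients reweights them and can change which pairs appear lethal. That scaling cancels in turnover.

After separating reversible reactions into nonnegative directions, we will calculate each intracellular metabolite's total production as coefficient times flux, summed over its producing reactions. We will minimize the total absolute departure from wild-type production, subject to mass balance, bounds and deletions, and record biomass flux. Rescaling selected reactions, with their bounds and reference fluxes adjusted, must leave growth unchanged.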